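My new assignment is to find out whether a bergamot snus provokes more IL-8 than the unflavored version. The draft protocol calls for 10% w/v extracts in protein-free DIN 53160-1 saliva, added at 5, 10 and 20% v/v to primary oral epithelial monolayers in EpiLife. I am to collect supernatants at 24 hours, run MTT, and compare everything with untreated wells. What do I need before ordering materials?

The trouble is that saliva quadruples along with the snus. In these cells and this medium, saliva alone produces an IL-8 dose response over that range, topping out near 15-fold, and MTT gives no warning. I could get two convincing curves that mostly reflect the vehicle and bury any flavor difference.

Nothing in the question requires monolayers. EpiOral lacks a consistent IL-8 response to saliva, so ORL-200 with our protein-free recipe is my best starting point.

I'll first put 20, 60 and 100% blank saliva on the apical surface, with buffer and air-exposed inserts for reference, and read both IL-8 and MTT. I also need a known inducer with and without saliva, because a low blank is worthless if saliva silences the response. Those readings will settle model, recipe and percentage as one choice.

For the main run, I'll dilute each extract with blank saliva so that total saliva never changes. Both products get compared with that blank, and I'll show blank versus buffer separately. I'm ordering tissues for the pilot first.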